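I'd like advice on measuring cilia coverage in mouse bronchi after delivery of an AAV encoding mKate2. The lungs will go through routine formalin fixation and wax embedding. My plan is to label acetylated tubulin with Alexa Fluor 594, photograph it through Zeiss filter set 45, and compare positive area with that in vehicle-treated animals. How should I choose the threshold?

Change the dye before choosing a threshold. mKate2 still shines in dewaxed mouse lung, and set 45 collects it along with Alexa Fluor 594, so transduced cells could be measured as extra cilia. No cutoff separates equally bright signals.

Give that channel to the reporter and start with Alexa Fluor 647 for tubulin. Run matched reporter-containing and reporter-free sections through everything except the antibodies, including any retrieval. Image them at your working exposure to check for bleed-through, set the 647 threshold above both backgrounds, and use it for every animal.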